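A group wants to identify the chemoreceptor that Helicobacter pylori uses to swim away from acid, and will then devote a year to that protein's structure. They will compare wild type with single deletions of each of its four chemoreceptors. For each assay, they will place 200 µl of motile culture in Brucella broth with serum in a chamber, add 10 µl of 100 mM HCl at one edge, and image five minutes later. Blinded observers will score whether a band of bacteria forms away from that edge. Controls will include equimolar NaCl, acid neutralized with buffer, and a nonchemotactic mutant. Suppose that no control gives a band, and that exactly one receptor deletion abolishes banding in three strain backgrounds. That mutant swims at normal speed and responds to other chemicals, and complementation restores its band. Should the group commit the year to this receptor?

The genetic evidence is strong. Loss of banding in three backgrounds, with rescue by complementation, makes a secondary mutation or polar effect very unlikely. Normal speed and responses to other chemicals exclude a general defect in swimming or signaling. The nonchemotactic mutant shows that the band is not simply a pile of cells immobilized by acid, and the NaCl control excludes chloride and the disturbance of adding liquid. This receptor is needed for the band.

What are the bacteria sensing after five minutes, though? The acid would amount to about 5 mM if fully mixed, and it enters a broth containing serum and metabolizing cells. It will protonate organic acids and amino acids and convert bicarbonate to carbon dioxide. It will also act on the bacteria themselves. In H. pylori, low pH opens the urea channel UreI and sharply increases urea consumption by urease. Serum supplies urea, which is an attractant for this organism. Cells near the acidified edge could therefore deplete urea locally, creating a gradient that draws them away from that edge.

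None of the controls separates such a gradient from pH itself. Salt and neutralized acid never acidify the broth, so they would produce neither signal. A receptor for urea, or another chemical altered by acidification, would pass every test described, including complementation and normal responses to unrelated chemicals. Meanwhile, if two other receptors sensed acid redundantly, neither single deletion would reveal them. The group could solve a perfectly good structure and spend the year searching it for a pH-sensing mechanism that does not explain the behavior.

The receptor may still be an acid sensor, and these facts do not say how likely the indirect route is. However, testing it would take weeks. The group should defer the commitment and track washed wild-type, mutant and complemented cells during their first seconds in a measured pH gradient, using a defined medium without serum or urea. If the mutant still fails to avoid acid there while the other two succeed, the year is justified.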